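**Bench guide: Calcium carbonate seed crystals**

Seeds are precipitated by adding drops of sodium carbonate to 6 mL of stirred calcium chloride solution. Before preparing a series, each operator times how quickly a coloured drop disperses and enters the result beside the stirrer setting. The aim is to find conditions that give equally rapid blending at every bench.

1. Clamp the dropper and record its distance above the liquid. Falling a few centimetres can accelerate blending some five- to eightfold, rivalling or beating doubled rpm, so the dial alone cannot define conditions.
2. Try 0, 2 and 3.5 cm at each of three speeds, because gentle stirring can cancel the gain.
3. Film four additions per pairing and time the approach to 95% uniformity. Repeats reveal which differences exceed scatter.
4. Specify height and speed together, then inspect the seeds. Evidence across vessels is thin, so verify each bench's setup.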